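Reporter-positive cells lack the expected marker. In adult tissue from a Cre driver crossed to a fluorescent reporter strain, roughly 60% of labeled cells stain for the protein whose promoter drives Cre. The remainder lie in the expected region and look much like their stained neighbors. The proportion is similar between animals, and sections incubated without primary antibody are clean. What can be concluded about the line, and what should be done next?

The line labels the expected region reproducibly, but the unstained 40% cannot yet be called ectopic. A reporter permanently records any past Cre activity, whereas the antibody shows protein present now. The likeliest explanations are transient earlier expression and current expression below the detection limit. Clean no-primary controls say nothing about sensitivity.

1. Check the staining first. If double labeling falls with depth in a confocal stack, use thinner sections or longer incubation. Titrate the antibody and try retrieval or amplification, since a rising percentage with clean negative regions indicates underdetection. Routine 4% paraformaldehyde can hide some markers, such as neuronal nitric oxide synthase in hippocampus, so if fixation sensitivity is suspected, compare tissue fixed briefly in 1% throughout. For secreted or axonal proteins, cell bodies may stain poorly regardless.

2. Run in situ hybridization for the endogenous transcript and Cre alongside the reporter. Endogenous transcript in unstained cells suggests low or undetected protein. Neither transcript suggests past expression, while Cre alone suggests ectopic activity.

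3. Inject a Cre-dependent reporter AAV into adults, with a Cre-negative control for leak. Much better agreement with the antibody supports developmental recombination.

Also check Cre-negative reporter littermates, and count the fraction of marker-positive cells that carry the reporter, which measures coverage.

If labeling proves historical, use adult viral delivery or an inducible CreER line to target current expression. If it is ectopic, change drivers, preferably to a knock-in. Meanwhile, describe the cells as reporter-positive or lineage-labeled.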